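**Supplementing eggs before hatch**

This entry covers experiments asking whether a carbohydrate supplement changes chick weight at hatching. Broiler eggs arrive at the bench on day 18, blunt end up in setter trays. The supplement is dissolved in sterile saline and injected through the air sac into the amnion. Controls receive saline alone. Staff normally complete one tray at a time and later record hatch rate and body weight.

1. Leave the eggs upright in their tray. Laying each down immediately is a precaution for embryos around day 4, which float beneath an air sac dosed with DMSO. These late embryos receive saline, so that solvent exposure cannot occur.
2. Candle and disinfect the eggs to exclude dead embryos and limit infection.
3. Inject the whole tray and then seal it, since a steady orientation helps keep needle placement consistent.
4. Transfer the eggs promptly to the hatcher, matching bench time across groups so that they cool equally.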